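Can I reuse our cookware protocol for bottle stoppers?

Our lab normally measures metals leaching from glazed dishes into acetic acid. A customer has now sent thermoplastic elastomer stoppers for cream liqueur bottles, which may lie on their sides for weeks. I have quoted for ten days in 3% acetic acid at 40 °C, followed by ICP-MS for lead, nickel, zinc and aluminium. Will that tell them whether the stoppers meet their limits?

You need to add 50% ethanol to the quote. Acid seems the obvious harshest choice for metals, but some elastomers give up much more lead or nickel to ethanol. For lead, the gap can exceed a hundredfold, enough to fail a stopper that looked clean in acid.

Put separate replicate pieces into each liquid in polypropylene tubes, using 2 mL per cm² and counting cut edges. Hold them for ten days at 40 °C alongside blanks of both liquids. Spike the recovered extracts with ruthenium as an internal standard and dilute tenfold with 3.5% nitric acid. Drive off the ethanol by sonicating at 70 °C for 90 minutes, restore the volume and measure, correcting dilution errors with the ruthenium.

Then go element by element, judging whichever result is higher against the limit. Acid will usually decide zinc and aluminium, and sometimes lead too, so you cannot simply swap liquids.

How closely ethanol mimics a dairy product on these materials is unsettled. If a failure would cost your customer the product, confirm it in the liqueur itself.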